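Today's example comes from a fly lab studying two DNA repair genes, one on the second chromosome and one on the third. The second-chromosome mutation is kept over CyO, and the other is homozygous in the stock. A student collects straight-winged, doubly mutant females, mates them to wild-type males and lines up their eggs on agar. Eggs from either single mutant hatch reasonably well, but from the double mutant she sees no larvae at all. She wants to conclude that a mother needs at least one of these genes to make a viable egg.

Most of us would line up another thousand eggs. But every mother would come from the same stock, so any bias from that history would remain.

What she needs is a second route to the genotype. She should keep the second-chromosome mutation homozygous and balance the third, or cross unbalanced heterozygotes and genotype the mothers. Then she should score eggs from first-generation homozygotes, compare hatching with the product of the single-mutant fractions, and repeat with another allele.

Why bother, when her females carry no CyO? In C. elegans, a parental balancer can affect the apparent viability of homozygotes that no longer carry it. Expect mus-81; him-6 or slx-1; him-6 worms to give no viable progeny when derived from him-6/nT1, yet nearly a fifth when the nuclease mutation is balanced over hT2, the better choice for those strains. The cause is unknown, the evidence is limited, and it tells us nothing definite about CyO. Her zero may be real. Until she has checked, she should report no hatching from this particular stock, name the balancer and say that it may contribute.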